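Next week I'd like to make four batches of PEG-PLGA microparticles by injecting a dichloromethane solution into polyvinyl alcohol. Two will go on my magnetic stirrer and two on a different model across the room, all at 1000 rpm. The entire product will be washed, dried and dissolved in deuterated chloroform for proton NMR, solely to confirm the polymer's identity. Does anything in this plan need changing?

A solution NMR spectrum comes from dissolved polymer chains, whose protons give signals according to their chemical surroundings. By the time the tube enters the magnet, the particles no longer exist.

Using two stirrers matters when the answer depends on particle size. At matching rpm, different units can produce PEG-PLGA mean diameters that are about a third apart, although this has been shown for only one pair of models and its origin is uncertain. In a size comparison, that could masquerade as a formulation effect, so you would stay on one unit or first compare replicate reference batches on both. You are dissolving everything to identify the polymer, and larger or smaller particles will give the same identification.

Wash the particles well to reduce residual polyvinyl alcohol, and dry them thoroughly to limit water and dichloromethane peaks. Dissolve them, acquire the spectra, and compare the PEG, lactide and glycolide signals with those of an authentic sample. Go ahead on both stirrers as planned, with no extra batches.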